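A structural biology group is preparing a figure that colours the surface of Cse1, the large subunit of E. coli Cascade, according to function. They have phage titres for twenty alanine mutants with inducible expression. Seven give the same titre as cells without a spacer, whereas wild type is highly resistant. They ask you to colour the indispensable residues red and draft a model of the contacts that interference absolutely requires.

**Can the seven residues be coloured red now?**

No. The titres show lost phage protection, but "indispensable" claims that no interference remains. Weak and inactive complexes can give identical plaque counts, even when wild type is highly resistant. The model could therefore mistake helpful contacts for required ones.

**What measurement should come first?**

Measure transformation efficiency, which can reveal partial defence. Induce the mutants, wild type and a no-spacer strain, and then prepare at least three competent batches of each. Electroporate separate aliquots with about 10 ng of empty vector, target plasmid or escape-mutant plasmid. Within each batch, compute I = log10(empty efficiency/target efficiency) and subtract the no-spacer value. Wild type should score near 2, and the escape plasmid should behave like empty vector throughout.

**How should the scores determine the colours?**

Give any reproducible, target-specific reduction an "impaired but active" colour. Reserve red for confidence intervals that include zero and exclude about 0.5, a suggested rather than validated margin, and repeat ambiguous cases. Label red as "interference undetectable under these conditions".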